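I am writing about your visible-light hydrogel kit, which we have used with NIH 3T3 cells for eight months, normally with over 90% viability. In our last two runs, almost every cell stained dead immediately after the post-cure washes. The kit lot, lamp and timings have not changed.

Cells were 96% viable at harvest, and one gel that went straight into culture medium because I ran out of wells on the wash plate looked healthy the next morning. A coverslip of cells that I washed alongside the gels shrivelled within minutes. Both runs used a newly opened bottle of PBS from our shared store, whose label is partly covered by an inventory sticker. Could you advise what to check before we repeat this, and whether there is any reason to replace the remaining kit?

The new PBS is very likely a 10X concentrate, which would explain the shrivelling and rapid death. Your unwashed gel stayed healthy and the coverslip suffered without any hydrogel, so there is no reason to replace the kit.

1. Lift the sticker and check the concentration and product number.
2. If unclear, measure osmolality or conductivity. 1X PBS reads roughly 290 mOsm/kg or 15 mS/cm, and concentrate reads several times higher.
3. If it is 10X, dilute one part with nine parts sterile water and confirm pH 7.2 to 7.4. Otherwise, discard it.
4. Repeat using known 1X PBS or medium, testing a spare coverslip first.

Please also remake any staining, initiator or polymer solutions prepared from that bottle, and warn others using the store.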